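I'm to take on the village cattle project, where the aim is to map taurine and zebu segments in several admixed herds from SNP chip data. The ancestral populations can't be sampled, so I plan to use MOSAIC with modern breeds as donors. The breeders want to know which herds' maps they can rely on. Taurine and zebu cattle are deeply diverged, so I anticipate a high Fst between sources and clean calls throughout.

I shouldn't promise that from divergence. In real human MOSAIC fits, expected accuracy is essentially uncorrelated with source Fst, while it loosely follows Rst, a measure of how differently the donors relate to the two sources. That advantage is unproven in cattle, so I'll start from it and test it.

For each herd with appreciable minor ancestry, I'll sort segments by likeliest origin into sources a and b, then estimate their Fst, F, against each breed p. Rst is the mean over breeds of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Beside it goes expected accuracy, roughly [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G] for haploid ancestry probabilities X at G positions, averaged over both ancestries.

My test will be to simulate the fitted mixture from one taurine and one zebu breed, withhold both, and refit with progressively poorer donors. If Rst and true accuracy drop together, I'll grade the herds on Rst plus expected accuracy. Otherwise I'll grade them on true accuracy in simulations matched to each herd.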